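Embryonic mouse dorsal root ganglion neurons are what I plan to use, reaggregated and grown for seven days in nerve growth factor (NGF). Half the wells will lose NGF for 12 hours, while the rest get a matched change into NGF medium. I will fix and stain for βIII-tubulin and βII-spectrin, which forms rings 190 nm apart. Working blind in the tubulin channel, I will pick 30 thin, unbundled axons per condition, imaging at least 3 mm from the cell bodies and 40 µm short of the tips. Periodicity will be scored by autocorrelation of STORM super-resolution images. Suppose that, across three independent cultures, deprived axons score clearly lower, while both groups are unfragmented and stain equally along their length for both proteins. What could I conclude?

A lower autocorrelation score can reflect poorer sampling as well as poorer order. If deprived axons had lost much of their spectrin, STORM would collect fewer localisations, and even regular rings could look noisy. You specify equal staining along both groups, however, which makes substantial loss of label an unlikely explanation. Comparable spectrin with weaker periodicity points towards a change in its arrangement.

Your distance limits raise another question, which is whether location alone could lower a score. Experiments on these neurons suggest that healthy axons can appear weakly periodic close to the cell bodies. That is a finding with limited support, and nothing in the protocol would predict it. It does not threaten your comparison, because you start 3 mm away and apply the same limits to every well. Clear 190 nm peaks in your NGF controls will confirm that the region is suitable.

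Nor is there an obvious second cause. Both groups undergo a medium change, so NGF is the only treatment that differs. You pick single axons without seeing their spectrin, and the reduction recurs in three separate cultures, making observer bias or one bad preparation unlikely.

You can proceed with this design. The result would show that losing NGF for 12 hours disrupts spectrin's periodic arrangement in distal axons while they remain intact and retain the protein. I am confident in that reading, though it would not establish what drives later fragmentation.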